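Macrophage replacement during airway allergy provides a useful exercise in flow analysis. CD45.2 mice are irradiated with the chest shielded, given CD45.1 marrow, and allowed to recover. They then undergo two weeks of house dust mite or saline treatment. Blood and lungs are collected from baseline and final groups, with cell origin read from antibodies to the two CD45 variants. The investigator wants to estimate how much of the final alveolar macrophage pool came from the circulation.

Divide the donor fraction of alveolar macrophages by the donor fraction of blood monocytes in the same mouse. This corrects for incomplete chimerism. Compare the resulting ratio across baseline, saline and allergen groups.

Had residents been marked with intranasal PKH26, a specificity harvest during the challenges would be needed, because dendritic cells can temporarily acquire that dye and contaminate macrophage gates. Here each cell expresses a marker encoded by its own genes, and there is no durable dye to pass along. The scheduled harvests and standard gating answer the question.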